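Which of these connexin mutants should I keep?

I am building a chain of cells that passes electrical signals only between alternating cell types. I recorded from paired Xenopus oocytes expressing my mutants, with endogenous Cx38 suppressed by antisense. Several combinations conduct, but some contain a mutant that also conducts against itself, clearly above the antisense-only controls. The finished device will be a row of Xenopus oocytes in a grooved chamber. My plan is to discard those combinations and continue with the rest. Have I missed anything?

Best answer: Your plan is right. Discarding on oocyte evidence is risky when the proteins are destined for mammals, because a connexin can pair with itself in oocytes yet show no detectable self-coupling in mammalian cells. That has been seen for only one variant, and its cause is unknown. Your device is made of oocytes, so you have already tested in the final host. A clean result in HEK cells would not rescue a mutant that leaks in your chamber.

I would proceed as follows.

1. Remove combinations in which either member reproducibly couples to itself above background.

2. Repeat the survivors in oocytes from different frogs, using the RNA dose and incubation time planned for the device. Include both same-mutant pairings, the mixed pairing and antisense-only pairs in every batch.

3. Pair each mutant with an antisense-only oocyte as well. This checks for docking with residual Cx38.

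4. Clamp both cells at the same potential, step one, and measure the current change in the other. Junctional conductance is the magnitude of that change divided by the voltage difference between the cells.

5. Check that negative results come from working protein. Strong coupling to the intended partner, using the same injected batch, shows that a mutant reaches the surface.

6. Keep combinations with strong mixed coupling and both same-mutant conditions at background. Decide how much leak the chain can tolerate, and add recordings until the upper confidence limit tells you whether you meet that requirement.

7. Apply steps of both polarities to characterize gating and rectification, since these affect how well a signal travels in each direction.

8. Assemble a short alternating chain, along with control chains containing each mutant alone. Only the alternating chain should transmit.

If no combination survives, redesign the mutants and screen them in oocytes again.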